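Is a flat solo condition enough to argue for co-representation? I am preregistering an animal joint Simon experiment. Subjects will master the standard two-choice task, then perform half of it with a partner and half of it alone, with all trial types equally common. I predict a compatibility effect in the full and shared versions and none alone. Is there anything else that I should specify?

Specify how you will show that the solo animals are really doing go/no-go. A subject that just hits the available response is correct on all go trials and wrong on all no-go trials. It scores 50% at each compatibility level and fulfills your prediction without even attending to the cue.

Commit to reporting absolute accuracy and go and no-go response rates for each subject and condition. Declare the control uninformative if both rates are near 100%.

For subjects that fail, schedule withholding training with central stimuli and rewards for both kinds of correct behavior. Increase the hold from roughly one second to the test duration, advancing at 80% correct in two 40-trial blocks running. Collect all conditions afterward, and confirm that selectivity persists.

Be ready for a solo effect, which would show that the partner is dispensable. If it stays flat, you still need a matched nonsocial condition to address spatial referencing. Labs have had differing outcomes, so pilot this with your species.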